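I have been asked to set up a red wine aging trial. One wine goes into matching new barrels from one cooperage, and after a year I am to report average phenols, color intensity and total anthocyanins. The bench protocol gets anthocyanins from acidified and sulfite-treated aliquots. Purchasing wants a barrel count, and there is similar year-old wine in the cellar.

My instinct says three or four, but that only suits phenols and color, whose coefficients of variation (CVs) sit near 3%. Our anthocyanin value is what remains after subtracting sulfite-resistant color, and in a year there may be little left. I should allow for a CV of 30–50%, however alike the barrels look.

For a 95% interval of ±15%, I solve n = (t × CV/15)² with n − 1 degrees of freedom and round up. Taking 40%, I get thirty barrels. Could I just pipette more replicates? No, because that only reduces assay variance and leaves barrel variance untouched.

Changing assays might help far more. HPLC or the pH-differential assay can come in at 3–10%, and 10% would mean five barrels. That evidence is sparse and the gap unexplained, so I need to see it here.

I will sample the cellar barrels individually, split each sample between assays, and order from those CVs. Only then would I consider settling for wider intervals or making color the primary outcome.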